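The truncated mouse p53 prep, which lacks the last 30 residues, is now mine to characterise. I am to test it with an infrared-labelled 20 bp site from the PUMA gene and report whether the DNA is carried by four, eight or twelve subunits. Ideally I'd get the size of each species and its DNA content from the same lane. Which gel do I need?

I should fix lightly with glutaraldehyde, run a cold SDS gel, and image it for both DNA and protein. This truncated p53 is known to retain short duplexes under those conditions, however poorly the fixative reacts with duplex DNA. Assuming that SDS frees all the probe would leave me with native shifts that I couldn't confidently size.

I'll use 1.5 µg protein and 150 ng duplex in 50 µl, allowing 5 minutes on ice and 15 at 25°C. Next comes 5 µl fresh 0.25% glutaraldehyde for another 20 minutes at 25°C. Out of caution, nothing gets heated and all samples sit in SDS equally long. The 4–12% MOPS gel runs at 4°C and 150 V for about 3.5 hours, followed by the infrared scan and then the stain.

Upper bands can form from protein alone, so the stain only gives me apparent sizes. Any claim of preference for the PUMA site would need competition against a differently labelled nonspecific duplex. For this report, I'll list the tetramer multiples that coincide with dye.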